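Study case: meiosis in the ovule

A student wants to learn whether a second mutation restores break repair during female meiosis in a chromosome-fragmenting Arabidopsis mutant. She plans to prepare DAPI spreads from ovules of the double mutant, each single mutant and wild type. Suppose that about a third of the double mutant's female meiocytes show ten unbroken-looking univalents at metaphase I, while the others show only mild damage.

Question 1. Why can she not count that third as repaired?

Answer. Chromosomes that look whole in meiosis I may not get through both divisions. On the male side of Arabidopsis mnd1 dmc1, a large minority of cells have seemingly intact univalents, yet fragments appear in almost every second-division cell.

Question 2. What should she measure?

Answer. She should score fragments and chromatid links at anaphase II, when sisters have separated, in all four genotypes. Whole chromosomes distributed unequally do not count as damage. Because the same gap is not established for female meiosis, she should calculate fragmented cells divided by cells scored at metaphase I to anaphase I, and again at anaphase II, using ovules from the same plants.

Question 3. How should she interpret the comparison?

Answer. A clear rise means that the first division gave too favourable a picture. If breaks formed and anaphase II shows no fragments or links, she can report restored repair. If almost all those cells are fragmented, she should report that meiosis I is milder and repair still fails.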